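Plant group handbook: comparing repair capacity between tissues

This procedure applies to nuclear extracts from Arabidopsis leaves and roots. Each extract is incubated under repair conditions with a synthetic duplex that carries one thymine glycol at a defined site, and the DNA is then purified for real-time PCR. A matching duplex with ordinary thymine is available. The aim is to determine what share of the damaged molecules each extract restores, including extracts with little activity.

1. Design the test primer to finish one nucleotide past the lesion (+1). For a lesion at template position n, numbered from the 5′ end, place the penultimate A opposite n and the last base opposite n−1. Conventional primers that stop earlier allow enough read-through to imitate several percent repair. The overlap gives around five to six cycles of discrimination.
2. Use Taq without any proofreading component. Proofreading reduces that gap to roughly one cycle. These first two choices matter most.
3. Screen endpoints from −1 through +2 on pure damaged and undamaged templates, since evidence for +1 is limited to one sequence context. Choose the largest gap compatible with efficient control amplification.
4. Block the complementary strand's 3′ end and omit the other primer's site from it. Otherwise this undamaged strand can contribute signal.
5. Run ten touchdown cycles from 64 to 60 °C, followed by thirty at 60 °C, to gain about another cycle of separation.
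6. If you need more, make the primer's 3′ base a locked nucleic acid. Expect slower amplification, and use only one, because two can nearly stop the reaction.
7. Titrate the input, starting between 1 attomole and 1 femtomole. Too little risks false positives, while too much amplifies during touchdown.
8. Process the undamaged duplex in parallel, and run a lesion-free reference amplicon on the same molecule to account for losses. Calculate ΔCt = Ct(test) − Ct(reference) and ΔΔCt = ΔCt(sample) − ΔCt(undamaged control).
9. With near-perfect doubling, apparent repair is f = 2^(−ΔΔCt). Measure background b the same way on untreated damaged substrate, and report (f − b)/(1 − b).
10. Test known mixtures to confirm that you can resolve the expected repair levels. Compare tissues side by side, and describe the results as repair of synthetic DNA, because chromatin may behave differently.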